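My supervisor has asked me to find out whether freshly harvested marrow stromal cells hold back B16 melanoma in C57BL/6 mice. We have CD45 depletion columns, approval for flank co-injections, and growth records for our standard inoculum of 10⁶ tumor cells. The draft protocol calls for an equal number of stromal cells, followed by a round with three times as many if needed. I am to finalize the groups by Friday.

Each final weight will reflect two weeks of growth after what is probably a brief encounter with a mixture of stromal cell types. Those types differ in activity and might cancel out when plentiful, though that is unproven. Whatever the cause, inhibition can be plain at 1:10 stroma to tumor, marginal at 1:1, and lost at 2:1. Our draft could miss it in both rounds.

So my main comparison will be 10⁵ stromal cells against none, with melanoma fixed at 10⁶. Reports from different labs conflict, so I will keep 10⁶ and 2 × 10⁶ arms to see the curve for myself. I want about twelve mice per arm and weights on day fourteen. If numbers allow, I will add 3 × 10⁴, since the optimum could lie lower.

Finding few surviving stromal cells will not persuade me to inject more, because they can be scarce within days and still leave smaller tumors. I will repeat the best dose with a new preparation, alongside equally many CD45-positive cells to check specificity.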